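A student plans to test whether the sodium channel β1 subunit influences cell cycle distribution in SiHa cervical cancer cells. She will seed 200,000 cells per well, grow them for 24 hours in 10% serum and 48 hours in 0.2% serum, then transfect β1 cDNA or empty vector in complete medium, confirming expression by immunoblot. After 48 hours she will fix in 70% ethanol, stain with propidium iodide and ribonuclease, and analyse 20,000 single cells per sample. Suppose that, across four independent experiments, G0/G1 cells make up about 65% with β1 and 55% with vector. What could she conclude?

Propidium iodide with ribonuclease reports DNA content, so the measurement is the proportion of cells in each phase 48 hours after transfection. The question is whether anything other than β1 expression is likely to produce a consistent difference of ten percentage points.

One concern is that serum reduction may not synchronise SiHa cells. Their HPV16 E7 protein weakens the retinoblastoma checkpoint, so incomplete arrest is quite plausible. However, both groups receive the same pretreatment before the plasmids are added and therefore start from the same distribution. Poor synchrony could blur a transient difference, but it would not create a systematic one between groups. Nor is synchrony necessary, since a change in the relative length of G1 also appears in an asynchronous population. It would matter only for a narrower claim about the timing of release from arrest.

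Another concern is that transient transfection reaches only some cells and can itself slow cycling. The empty vector accounts for the stress of reagent and DNA, although not for making an additional protein. Nothing described suggests a severe expression burden, so that is a limit on mechanistic interpretation and a weak reason to discount the result. Untransfected cells would tend to dilute the difference. If roughly half the cells expressed β1, for example, the shift within that half would be about twenty points.

She could reasonably conclude that β1 overexpression increases the G0/G1 share of SiHa cells by about ten percentage points under these conditions, with a corresponding fall in S and G2/M combined. This is consistent with slower passage from G1 into S, whether or not the starvation synchronised the cells. DNA content alone does not distinguish G0 from G1 or establish outright arrest, but it does support an influence of added β1 on cell cycle distribution.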